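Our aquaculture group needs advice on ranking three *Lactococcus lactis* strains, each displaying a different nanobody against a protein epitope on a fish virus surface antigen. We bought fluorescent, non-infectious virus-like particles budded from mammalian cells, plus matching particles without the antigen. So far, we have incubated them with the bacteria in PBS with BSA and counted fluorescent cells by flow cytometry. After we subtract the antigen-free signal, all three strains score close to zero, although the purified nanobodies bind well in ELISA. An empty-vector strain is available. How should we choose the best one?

Test the blank before you rank anything. Your antigen-free particles are covered in glycoproteins from the cells that made them, and these may bind lectins on the bacteria even in BSA. Such blanks can adhere more than the antigen-bearing particles do, in which case subtraction erases real capture.

Start by supplementing PBS and 2% BSA with 50 mM methyl-α-D-mannopyranoside, which is 97 mg per 10 mL. This competing sugar can cut blank binding to lactobacilli severalfold without disturbing nanobody capture. The lectin mechanism is unproven, and your lactococci may behave differently, so run the first experiment in both plain and supplemented buffer.

Match the two stocks by core protein content or particle count. Give each stock to every strain, including the empty-vector strain, at 3 × 10⁷ washed cells per tube. Explore 2.5–20 µL of concentrated particles in the same total volume, and select one dose that clearly separates capture from both kinds of control.

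Use 4–5 hours at 4°C as a starting incubation. Wash the cells, for example twice with 1 mL of cold binding buffer, although neither condition has been optimized. Fix them in 4% formaldehyde and measure the fluorescent percentage.

The sugar is doing its job if blank binding becomes low and comparable across strains while antigen-bearing particles still label the display strains about as well as before. If the blank stays high, vary the concentration or try a different sugar.

Score each candidate as its percentage with antigen-bearing particles minus the empty-vector percentage with those same particles, both in sugar. Present the blank values alongside them. Also stain each strain's display tag, because a low score may reflect few displaying cells.

Your nanobodies recognize protein, so mannoside should not compete with them. Leave it out when you want to measure everything the bacteria can retain, including through their own adhesion.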